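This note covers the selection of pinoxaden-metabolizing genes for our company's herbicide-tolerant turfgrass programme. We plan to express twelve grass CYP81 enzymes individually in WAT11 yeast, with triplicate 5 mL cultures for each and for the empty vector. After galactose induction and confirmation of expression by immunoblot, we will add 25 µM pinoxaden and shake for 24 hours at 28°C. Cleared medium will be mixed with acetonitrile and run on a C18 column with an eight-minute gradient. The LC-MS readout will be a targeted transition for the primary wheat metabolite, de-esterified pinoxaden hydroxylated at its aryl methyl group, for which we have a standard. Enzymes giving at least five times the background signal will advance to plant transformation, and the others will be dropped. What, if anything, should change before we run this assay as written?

Your readout requires two reactions, ester cleavage and hydroxylation, but you are selecting enzymes for only the second.

A strong positive would be convincing. The empty vector accounts for yeast metabolism and medium interference, and your standard supports the product's identity. Several causes of false negatives are also reasonably covered: WAT11 supplies a plant P450 reductase, the immunoblot catches failed expression, and triplicates expose a bad culture.

Could a useful enzyme still read as background? Plants rapidly remove pinoxaden's pivaloyl ester, but nothing in your plan establishes how fast your cultures will. Yeast esterases and spontaneous hydrolysis may suffice over 24 hours, although the ester is hindered and acidic medium should slow its chemical cleavage. An enzyme that needs the de-esterified compound could be short of substrate, while one that hydroxylates intact pinoxaden could accumulate a product too heavy for your transition. The empty vector would look the same either way.

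Supplying the de-esterified compound removes that dependence and tests the active herbicide your turfgrass must detoxify. However, it may enter yeast less readily, so replacing the parent outright could create another blind spot.

Your twelve enzymes also need not attack the position that wheat does. Hydroxylation elsewhere could detoxify the herbicide yet change the fragments or retention time, and further oxidation would change the mass. Because you will discard every negative, either could cost you a good gene.

I would keep the cultures as planned and broaden the readout before running them. Alongside your transition, acquire full-scan data covering pinoxaden, its de-esterified form and the oxidation products of both, and advance enzymes giving reproducible products well above the empty vector. As one precaution, confirm that the de-esterified form accumulates in the empty-vector cultures, and if it does not, retest the negatives with that compound before dropping them.

I am fairly confident that your original method would give real hits if it gave any. Missed enzymes are a plausible risk, though I cannot say how many, and only the plants will establish tolerance.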